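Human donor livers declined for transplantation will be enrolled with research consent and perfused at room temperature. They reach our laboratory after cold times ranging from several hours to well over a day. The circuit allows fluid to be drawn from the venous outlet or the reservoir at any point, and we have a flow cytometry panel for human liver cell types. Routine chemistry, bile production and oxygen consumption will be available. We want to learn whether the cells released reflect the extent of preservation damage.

Sampling the first venous drainage is the natural choice, but it risks scoring the worst organs as mildly affected, since severely cold-injured livers can yield intact hepatocytes only later in perfusion. Our prespecified candidate is therefore the mixed reservoir at the end of three hours of recirculation, drawn before fresh fluid is introduced.

Every run will use the same diverted starting volume, circuit volume and pressure limits. Staff will pellet cells at 200 g and stain them within the hour. We will express hepatocytes, excluding events with leukocyte or endothelial markers, as a percentage of whole nucleated cells. Cell totals will be tabulated too, as percentages also rise when other populations decline.

The approach has only sparse support from rats and needs human validation. We will first compare opening drainage, reservoir and closing flush across minimally, moderately and severely injured organs, classified independently, and retain a fraction that preserves that order. Hepatocyte-poor opening drainage with high potassium and aspartate aminotransferase will be flagged as possible severe injury. No result will guide clinical acceptance.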